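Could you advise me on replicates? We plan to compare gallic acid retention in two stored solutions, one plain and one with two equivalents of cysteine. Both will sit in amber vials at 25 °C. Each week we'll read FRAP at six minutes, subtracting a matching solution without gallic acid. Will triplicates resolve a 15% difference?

Before counting vials, look at the subtraction, which assumes that an ingredient contributes the same alone as in company. When two substances react in one tube, either may act on the other's products, creating signal that no separate blank contains.

Cysteine barely registers in FRAP, yet at your ratio it roughly doubles gallic acid's reading, probably by reacting with the oxidised phenol. You could credit it with excellent preservation even if both solutions decayed equally, and more replicates would only tighten the wrong answer.

Mask the thiol in each assay aliquot with 2.5 moles of mercury(II) acetate per mole, before adding FRAP reagent. Since cysteine oxidises in storage, recheck the dose on aged samples, choosing the plateau where the solution stays clear. Mercury is highly toxic and needs hazardous-waste disposal. Confirm that the blank is unchanged and that a masked standard mixture matches gallic acid alone within about 10%. Then set your replicate number from the scatter among masked vials.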